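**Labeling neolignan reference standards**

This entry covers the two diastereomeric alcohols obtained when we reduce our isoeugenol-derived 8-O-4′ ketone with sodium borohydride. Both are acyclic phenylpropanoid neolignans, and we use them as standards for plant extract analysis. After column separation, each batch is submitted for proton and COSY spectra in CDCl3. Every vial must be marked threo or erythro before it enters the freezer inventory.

1. Assign each vial from the coupling between its two oxygenated methine protons, taking 7–9 Hz as threo and 3–4 Hz as erythro. These isomers favor different proton geometries in chloroform, which produces a wide gap.

2. Confirm the compound class and solvent on the sample sheet. The gap vanishes for acyclic 8-O-4′ stilbene dimers in DMSO-d6, which must be assigned from their C-7′ and C-8′ shifts. Our standards are classical neolignans in CDCl3, so the coupling rule applies without extra carbon spectra or a solvent change.

3. Verify by COSY that you measured the benzylic methine signal. It is the easier one to read, because its neighbor is also split by the methyl group.

4. If the hydroxyl adds a splitting, shake the sample with a drop of D2O and measure again. Exchange removes that coupling and leaves a doublet.

5. Enter the label, coupling and solvent in the inventory so that others can check the assignment. Record it as a relative configuration, because enantiomers give identical spectra here.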